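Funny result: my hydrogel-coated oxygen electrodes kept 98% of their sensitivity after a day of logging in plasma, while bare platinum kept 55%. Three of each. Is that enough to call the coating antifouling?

Not quite, but it is good evidence that the coating protects sensitivity. A gap of 98% against 55% is convincing with three of each, provided the individual values cluster and both groups were treated alike. I'd report that "coated electrodes retained 98% of their sensitivity after 24 hours in plasma" and show all six points.

Antifouling usually implies that little sticks to the surface. Your gel could be collecting protein while keeping it off the platinum, and if the gel is the main barrier to oxygen diffusion, that extra layer would barely change the current. Slow swelling could also raise sensitivity enough to hide a loss. So could the logging itself, since frequent pulsing can make the current grow, at least under thick pHEMA.

For the next run, log coated and bare electrodes in both plasma and PBS, at the same temperature and settings, ideally with five or six per group from separate coating batches. Calibrate in fresh buffer before and after, and measure response times too. If both types hold steady in PBS, you can attribute the difference to protection from plasma. If the coated ones climb in PBS, your 98% may be a gain cancelling a loss, so repeat with one pulse an hour.

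To test adsorption directly, soak coated and bare samples in fluorescent albumin or fibrinogen for an hour, rinse them identically and image them alongside an unexposed gel. Platinum quenches nearby fluorescence and can look misleadingly clean, so confirm by eluting with SDS and measuring the eluate. Substantially less protein on the gel would justify the word.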